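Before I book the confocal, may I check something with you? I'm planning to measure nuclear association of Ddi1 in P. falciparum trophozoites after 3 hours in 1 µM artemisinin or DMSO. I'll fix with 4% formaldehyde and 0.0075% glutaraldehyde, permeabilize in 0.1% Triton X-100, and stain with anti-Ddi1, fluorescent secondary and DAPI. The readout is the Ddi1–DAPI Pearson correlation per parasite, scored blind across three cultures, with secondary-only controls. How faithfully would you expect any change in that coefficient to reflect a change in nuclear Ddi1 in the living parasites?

The first thing I'd weigh is whether the drug changes the parasite's geometry, since a shrunken, dying cell pushes cytoplasm and DNA into the same pixels. Roughly, a trophozoite is 4 µm across and its nucleus 1 to 1.5 µm, against a confocal resolution of 0.25 µm laterally and 0.7 µm axially. Losing even 20% of the volume trims the diameter by only 7%, whereas merging the compartments would take something nearer a halving. Your dose is some tens of times the growth IC50, so damage will start quickly, but frank pyknosis generally develops over many more hours. At three hours I'd expect mostly arrested, intact trophozoites. The controls gain only about 6% of a cycle meanwhile, which matters little unless they are starting nuclear division.

Fixation is the other race. Soluble Ddi1 can cross the parasite in about a second, while crosslinking takes minutes, so a fleeting chromatin interaction could be underrepresented. However, you are measuring which compartment it occupies, and bulk redistribution requires passage through nuclear pores as those are being fixed too. Crosslinking before Triton should also retain most of the soluble pool. To invent a difference, these losses would have to differ substantially between treatments, which seems unlikely.

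I'd expect a clear change in the coefficient to reflect the direction of a real change in Ddi1 distribution, so go ahead and book. It won't be proportional to the nuclear amount or demonstrate chromatin binding, and a small recruitment could be missed. Use synchronized, single-nucleus trophozoites and unsaturated optical sections, and mask the parasite itself, excluding the hemozoin, because shared dark pixels inflate the correlation. The same images will give you parasite area to confirm that shrinkage is slight, and nuclear and cytoplasmic intensities to put a size on the shift.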